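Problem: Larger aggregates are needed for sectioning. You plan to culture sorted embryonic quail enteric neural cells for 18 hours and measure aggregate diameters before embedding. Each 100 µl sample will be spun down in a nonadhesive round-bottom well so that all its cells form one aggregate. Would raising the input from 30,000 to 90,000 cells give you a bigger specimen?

Assessment: Extra cells backfire when these cells rotate freely for 18 hours, where 0.67–1.0 million cells/ml yields smaller, much more numerous aggregates than 0.3 million does. Your wells collect all the cells into one mass, so the added cells enlarge that mass, provided survival and packing stay similar.

Action: Scale up as usual. Diameter follows the cube root of cell number, so tripling the input should make the aggregate about 1.4 times as wide. Seed 90,000 cells per well, spin them down and embed at 18 hours.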